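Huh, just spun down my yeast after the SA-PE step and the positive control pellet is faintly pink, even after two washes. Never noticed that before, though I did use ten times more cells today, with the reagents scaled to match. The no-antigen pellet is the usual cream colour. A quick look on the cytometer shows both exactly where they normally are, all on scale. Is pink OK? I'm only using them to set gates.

Yes, pink is fine. PE is an intensely pink protein, and with ten times more cells you now have a big enough pellet to see it bound. The cream no-antigen pellet and normal cytometer readings show that the staining is specific and the washes worked, so go ahead and set your gates.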